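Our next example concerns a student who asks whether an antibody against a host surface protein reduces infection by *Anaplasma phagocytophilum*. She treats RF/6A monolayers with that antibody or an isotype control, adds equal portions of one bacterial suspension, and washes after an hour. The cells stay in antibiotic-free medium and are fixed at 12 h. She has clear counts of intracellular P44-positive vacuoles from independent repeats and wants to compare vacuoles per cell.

Can she take those counts at face value? Recall that vacuoles in these cells start releasing bacteria at about 18 h. An assay ending at 24–26 h therefore needs chloramphenicol at 16 h to keep the original vacuoles from emptying and seeding more. But she fixed at 12 h, well before any of that begins, so the drug has nothing to prevent. She should proceed as planned, dividing vacuoles per cell with the antibody by the matching control value in each repeat, and reporting the average ratio with its confidence interval.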